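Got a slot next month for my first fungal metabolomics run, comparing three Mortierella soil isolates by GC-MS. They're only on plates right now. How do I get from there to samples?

I'd grow them in liquid, freeze the filtered mycelium, and extract it freeze-dried. Ask the facility now whether the run covers polar metabolites or fatty acids, and whether they derivatize.

This week, subculture all three and run a pilot growth curve, since Mortierella accumulates lipid once nitrogen runs out and you want matching growth phases. Try 50 mL of 2% glucose and 0.5% yeast extract in 250 mL flasks at 22 to 25 °C and 150 rpm. Inoculate with briefly blended mycelium, as sporulation is unreliable. Biomass can keep rising after nitrogen is gone, so also compare deproteinized spent broth with uninoculated medium using ninhydrin, which detects amino acids and ammonium. If the cultures clump badly, grow them on cellophane over agar instead.

Then grow six flasks per isolate and harvest while similar amounts of nitrogen remain, even if that means different days. Half or more is a reasonable starting target. Check each flask's broth at harvest, and grow spares to replace depleted ones. Vacuum filter, rinse briefly with cold saline, and freeze in liquid nitrogen within 30 seconds. Freeze-dry and store at minus 80 °C.

For polar metabolites, bead-beat 10 mg in 1 mL of cold 80% methanol with ribitol as internal standard, spin, and dry 100 to 200 µL completely. On the day, derivatize with methoxyamine in pyridine (20 mg/mL, 90 minutes, 30 °C), then MSTFA (30 minutes, 37 °C). For fatty acids, make methyl esters with methanolic HCl instead.

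Include medium and extraction blanks plus a pooled quality control sample, and randomize the order. Keep half of each sample's biomass in case you need a rerun.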